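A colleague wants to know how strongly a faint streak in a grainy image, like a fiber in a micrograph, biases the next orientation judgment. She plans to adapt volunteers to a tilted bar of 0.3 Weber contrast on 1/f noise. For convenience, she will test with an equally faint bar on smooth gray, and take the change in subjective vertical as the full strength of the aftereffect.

This plan will underestimate the effect. At about 0.3 Weber contrast, the tilt aftereffect clearly shrinks when one bar sits on noise and the other on gray. The loss is very small near 1.0, but her question concerns faint streaks. She should also present the test bar on 1/f noise with the adaptor background's statistics. Each volunteer should do both backgrounds in counterbalanced blocks, with an unadapted baseline subtracted for each. She should then report the shift on noise as her main estimate, with the shift on gray alongside it.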